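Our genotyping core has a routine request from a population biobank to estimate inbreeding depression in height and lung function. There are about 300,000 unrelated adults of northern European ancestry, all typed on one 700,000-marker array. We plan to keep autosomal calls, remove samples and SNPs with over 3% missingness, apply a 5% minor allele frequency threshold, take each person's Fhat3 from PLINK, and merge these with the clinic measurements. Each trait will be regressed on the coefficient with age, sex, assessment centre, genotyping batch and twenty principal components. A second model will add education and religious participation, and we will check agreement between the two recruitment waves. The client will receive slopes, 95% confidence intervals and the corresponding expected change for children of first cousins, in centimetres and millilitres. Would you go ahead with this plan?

Your design should detect inbreeding depression of a plausible size. If the coefficient has a standard deviation of around 0.005 to 0.01, then 300,000 people give a standard error of roughly a millimetre for height at the first-cousin value of 0.0625. Using unrelated participants does not remove the signal, because inbreeding depends on how each person's parents are related to each other. Population structure and social confounding are reasonably addressed by the principal components, centre and second model. Poor DNA can distort homozygosity, but your missingness filter and batch term limit that risk.

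The less secure step is turning the slope into a prediction for cousins' children. That requires homozygosity at your common markers to track homozygosity at the causal variants one for one. It does when long segments are inherited twice from a recent ancestor, since everything inside them becomes homozygous, including rare recessive alleles. In a largely outbred cohort, however, much of the spread in Fhat3 can come from chance matching of short, common haplotypes, which says little about rare alleles.

If rare variants drive the depression, your slope could therefore understate the effect of cousin parentage, while causal variants in unusually well-tagged regions could push it the other way. Results comparing the estimators differ between groups, and I cannot tell how large the bias would be, but the confidence intervals would not include it. Both recruitment waves and both models would share it, so their agreement would offer no protection.

I would go ahead with one addition. Call runs of homozygosity longer than about 1.5 Mb from the same genotypes in PLINK, divide each person's total by the autosomal length covered, and fit the same models to that fraction. Base the first-cousin figures on this slope multiplied by 0.0625, and report the Fhat3 slopes alongside it.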